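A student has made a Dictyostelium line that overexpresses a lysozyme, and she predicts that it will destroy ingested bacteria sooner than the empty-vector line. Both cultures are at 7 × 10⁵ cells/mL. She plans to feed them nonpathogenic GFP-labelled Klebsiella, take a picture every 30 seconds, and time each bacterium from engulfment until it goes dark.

**What should she do first?** She should slow the control by growing it denser. Within 2–5 × 10⁶ cells/mL, she picks the lowest density giving a median fluorescence survival of 15–20 minutes, then harvests both lines there.

**Why not use today's cultures?** Sparse amoebae already destroy Klebsiella in about 3–5 minutes, leaving extra lysozyme little room to show a benefit.

**What must she check?** Uptake must stay normal and harvest densities must match, since a denser control mimics acceleration. The slowing may vary between strains, so she confirms it with controls alone.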